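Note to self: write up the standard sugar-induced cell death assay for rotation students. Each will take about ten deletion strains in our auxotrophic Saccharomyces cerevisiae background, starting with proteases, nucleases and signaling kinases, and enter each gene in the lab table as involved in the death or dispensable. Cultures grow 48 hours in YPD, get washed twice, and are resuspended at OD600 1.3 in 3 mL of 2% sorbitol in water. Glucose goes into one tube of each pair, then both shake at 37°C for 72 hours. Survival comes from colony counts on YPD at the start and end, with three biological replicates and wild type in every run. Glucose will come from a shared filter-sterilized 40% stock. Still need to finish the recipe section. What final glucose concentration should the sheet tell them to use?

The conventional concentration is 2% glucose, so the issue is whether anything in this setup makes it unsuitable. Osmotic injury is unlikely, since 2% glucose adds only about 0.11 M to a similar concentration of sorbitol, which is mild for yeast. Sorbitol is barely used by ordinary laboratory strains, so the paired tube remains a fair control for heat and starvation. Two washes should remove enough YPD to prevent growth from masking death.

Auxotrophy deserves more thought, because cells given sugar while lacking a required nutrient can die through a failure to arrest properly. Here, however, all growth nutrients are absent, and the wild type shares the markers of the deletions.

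The dose must also let a protected mutant survive, since every strain that dies normally will be entered as dispensable. If 2% far exceeds what is needed to kill, losing one contributing gene might make no visible difference. Wild type would still die and the replicates would agree, so the assay would give no warning.

Whether 2% is such an excess cannot be worked out from the recipe. It has been found experimentally that killing levels off near 10 mM, about a tenth of the conventional dose. Some protease, nuclease and kinase deletions improve survival nearly a thousandfold there while showing no clear protection at 2%. That knowledge comes from one auxotrophic background, so the exact threshold may differ here.

The sheet should specify 10 mM final glucose, or 0.18%, made by adding 13.6 µL of the 40% stock to 3 mL, with the same volume of water in the paired tube. Before issuing it, run wild type at 0, 5, 10, 20 and 110 mM, plating enough to keep survivors countable, and adjust the recipe if the lowest fully lethal dose differs. Test the final supernatant at that dose for glucose, since a smaller supply could run out.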